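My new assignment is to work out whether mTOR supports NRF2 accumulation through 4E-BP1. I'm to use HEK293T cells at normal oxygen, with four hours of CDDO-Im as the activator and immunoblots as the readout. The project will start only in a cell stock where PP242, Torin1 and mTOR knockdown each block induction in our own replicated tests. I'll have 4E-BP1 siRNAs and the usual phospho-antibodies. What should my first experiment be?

I'd hesitate if this project rested on PP242 alone. In HEK293T cells at normal oxygen, that compound prevents drug-induced NRF2 accumulation even though Torin1, rapamycin, and serum and amino acid deprivation don't. It probably hits something else, although it may simply shut down mTORC1 more thoroughly. Different labs get different answers, which is why the comparison has to be made in one's own cells.

Here, that comparison is the condition for starting. Any stock I work on will lose induction with a second active-site inhibitor and with genetic loss of mTOR too. That justifies looking downstream, so I can plan an ordinary pathway experiment.

1. I'll transfect that stock with control siRNA or each of two independent 4E-BP1 siRNAs, and confirm depletion by blotting.

2. I'll split each group between vehicle and Torin1, using the dose from the qualifying tests.

3. Each condition gets four hours with or without CDDO-Im. I'll keep oxygen, cell density and solvent concentration the same throughout.

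4. I'll blot NRF2 and a loading control, along with phospho-S6K1, phospho-4E-BP1 and phospho-AKT Ser473. In depleted cells I'll judge inhibition from S6K1 and AKT, because the 4E-BP1 signal will be low anyway.

5. For each condition, I'll subtract normalized NRF2 without activator from normalized NRF2 with it. Then I'll compare how much induction Torin1 removes in control and depleted cells, across at least three independent repeats.

6. If both siRNAs restore induction under Torin1, I'll put back siRNA-resistant 4E-BP1 to see whether the block returns. If neither does, I'll consider leftover protein or compensation by 4E-BP2 before turning to the S6K1 branch.

My conclusions will cover NRF2 protein at four hours in this stock. No further inhibitor comparison is needed, and I'll begin the 4E-BP1 knockdowns as soon as the cells are handed over.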